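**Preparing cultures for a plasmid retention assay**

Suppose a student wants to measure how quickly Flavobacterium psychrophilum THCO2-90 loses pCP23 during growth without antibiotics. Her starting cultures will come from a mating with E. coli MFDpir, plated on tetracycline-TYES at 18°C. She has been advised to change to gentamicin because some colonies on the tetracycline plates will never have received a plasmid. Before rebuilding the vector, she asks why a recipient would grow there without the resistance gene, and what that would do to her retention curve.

The cause is unsettled. What is established is that the growth does not require plasmid transfer: with this donor and recipient, tetracycline-TYES plates can bear hundreds of recipient colonies by days 6–7 even when the donor has no plasmid. The delay is easily mistaken for the ordinary pace of a slow organism.

A retention assay assumes that its founding cells carry the plasmid. A culture started from a background colony has none to lose, and its absence at later passages would be misread as severe instability. True transconjugants may share the original plate, but the number of colonies does not reveal their proportion.

The remedy works without an explanation of the background. Gentamicin selection largely prevents it and produces real transconjugants in about three to four days. Prepare the founders as follows.

1. Use Gibson assembly to put the gentamicin marker of pZXL5 in place of the tetQ coding sequence of pCP23. Retain the expression signals and sequence the construct.
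2. Transform MFDpir, selecting on 100 µg/mL ampicillin with 0.3 mM diaminopimelic acid.
3. Mate donor and recipient on TYES agar, starting with 48 hours at 20°C. Set up a second mating with plasmid-free MFDpir.
4. Collect each mating in 1 mL TYES. Spread equal densities on TYES containing 10 µg/mL gentamicin and no diaminopimelic acid, so that the donor cannot grow.
5. Incubate at 18°C for three to five days. The plasmid-free mating should leave its plates empty.
6. Pick clones from the plasmid mating and extract plasmid from each to confirm that it is present.

The student should begin her antibiotic-free passages from these confirmed clones, score the gentamicin-resistant fraction at each passage, and report the curve as retention of the gentamicin derivative of pCP23.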